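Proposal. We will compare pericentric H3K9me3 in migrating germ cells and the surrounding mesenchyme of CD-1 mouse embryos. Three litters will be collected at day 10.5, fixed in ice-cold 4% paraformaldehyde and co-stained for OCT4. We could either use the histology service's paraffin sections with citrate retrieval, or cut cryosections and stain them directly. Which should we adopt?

Review. This design compares two cell types on the assumption that one preparation displays a mark equally well in both. Where that fails, one population can look blank beside convincingly stained neighbours. It happens in routinely fixed germ cells at day 11.5, possibly because their epitopes become less available. Those sections need another 30 minutes of fixation at 37 °C, and confirmation in nuclear spreads.

The trouble, however, requires cells in that susceptible state, and your embryos are a day younger. At day 10.5, germ cell H3K9me3 stains without additional fixation.

Choose the cryosections, since this mark is unreliable in paraffin. Wash off the embedding medium, block for 30 minutes in 2% BSA and 5% donkey serum, and apply both antibodies overnight at 4 °C. Neither retrieval nor post-fixation is needed.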